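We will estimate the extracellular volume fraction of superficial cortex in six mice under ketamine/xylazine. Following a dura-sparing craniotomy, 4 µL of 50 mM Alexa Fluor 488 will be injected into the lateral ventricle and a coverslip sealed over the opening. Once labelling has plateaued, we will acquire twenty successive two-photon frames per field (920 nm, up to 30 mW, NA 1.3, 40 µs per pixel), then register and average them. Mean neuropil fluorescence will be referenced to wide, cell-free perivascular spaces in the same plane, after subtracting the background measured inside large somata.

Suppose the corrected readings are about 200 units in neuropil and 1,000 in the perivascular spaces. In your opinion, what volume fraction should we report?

Alexa Fluor 488 is hydrophilic and largely excluded from cells. A neuropil voxel averages over many unresolved extracellular gaps, so its brightness relative to pure labelled fluid gives the extracellular fraction, provided that both fluids have the same dye concentration and fluorescence is proportional to it.

One concern is that ventricular dye arrives along perivascular routes, leaving the reference more concentrated than the interstitium. For a true fraction of 0.25 to read as 0.20, the excess would have to be 25%. That is plausible during inflow, but this small dye diffuses across tens of micrometres in seconds to tens of seconds. After the plateau, a large difference between neighbouring regions is unlikely.

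The concentrated stock also raises the possibility of self-quenching. However, the 200 nmol injected is diluted into roughly 100 µL or more of cerebrospinal and interstitial fluid while being cleared. Cortical concentrations should be around the low millimolar range or below, and any local quenching would affect equally concentrated fluids alike, cancelling in the ratio.

Finally, tissue intruding into the reference volume would dim it and inflate the estimate. At NA 1.3, the focus is roughly a micrometre long, so the centres of wide, cell-free spaces should represent pure fluid. Using the same plane also largely cancels attenuation with depth.

The readings are already background-corrected, so the calculation is 200/1,000. The value to report is an extracellular volume fraction of about 0.20, or 20%, for superficial cortex under ketamine/xylazine anaesthesia.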